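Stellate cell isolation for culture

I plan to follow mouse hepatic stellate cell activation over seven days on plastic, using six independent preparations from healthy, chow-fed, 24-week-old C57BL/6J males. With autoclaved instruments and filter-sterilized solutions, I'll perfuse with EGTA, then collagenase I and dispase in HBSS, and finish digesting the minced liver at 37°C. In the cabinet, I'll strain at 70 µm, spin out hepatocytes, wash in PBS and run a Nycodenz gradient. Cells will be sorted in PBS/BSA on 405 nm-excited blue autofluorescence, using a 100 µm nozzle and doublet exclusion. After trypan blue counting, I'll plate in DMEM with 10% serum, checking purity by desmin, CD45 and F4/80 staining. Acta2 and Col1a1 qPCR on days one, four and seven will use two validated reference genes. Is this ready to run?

My first question is what the digestion does besides freeing the cells. Dispase can clip surface proteins, which would matter if the sort relied on antibodies. Here it relies on retinoid stored inside lipid droplets, beyond the enzyme's reach. Clipping could weaken CD45 or F4/80 staining, but desmin provides an independent intracellular check, and surface proteins recover in culture. EGTA could inhibit collagenase by removing calcium, but it goes in first and is flushed out by the enzyme solution, ordinarily made in calcium-containing HBSS.

Without pronase, more hepatocytes and Kupffer cells will survive digestion. However, the initial spin, buoyancy gradient and fluorescence sort select on different properties, and doublet exclusion limits attached passengers. Healthy 24-week-old mice should have ample vitamin A stores, so the gate suits these animals. It will miss retinoid-poor stellate cells, but the aim is to start with quiescent ones. Losing retinoid during activation does no harm to the selection, because sorting happens beforehand.

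Could the violet laser damage what it detects? Retinoids bleach and can generate reactive products, but each cell crosses the beam in roughly microseconds, so substantial injury seems unlikely. The 100 µm nozzle limits shear, Nycodenz is nonionic and exposure is brief, and BSA is unlikely to strip esterified retinoid from droplets. Trypan blue touches only the counting aliquot. Filtration does not remove endotoxin from enzymes, but washing and macrophage removal should limit its influence over a week.

Finally, serum and stiff plastic both drive activation, which is the process being studied. Day one is therefore an early culture reference, and it should still precede most of the rise in Acta2 and Col1a1. Activation can shift housekeeping transcripts, but the two validated reference genes address that.

I find no risk here strong enough to justify altering the protocol. I am fairly confident it will capture culture-induced stellate cell activation, and I would go ahead as planned.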